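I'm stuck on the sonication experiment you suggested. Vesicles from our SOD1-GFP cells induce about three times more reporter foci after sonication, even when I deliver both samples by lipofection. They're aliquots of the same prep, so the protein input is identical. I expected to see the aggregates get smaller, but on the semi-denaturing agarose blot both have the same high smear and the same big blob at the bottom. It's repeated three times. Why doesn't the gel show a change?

Most likely, sonication changes something this gel can't show. Monomer and small oligomers run together in the bottom blob, along with anything SDS takes apart. A high smear also resolves size poorly, and the active seeds could be a small fraction of the signal. Your threefold effect can be perfectly real, and I wouldn't repeat the same blot.

Instead, cross-link both aliquots before adding detergent. Mix 10 µL of vesicles in PBS (no Tris) with 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%. Incubate for 15 minutes at 37°C and quench with 1 µL of 1 M Tris, pH 8. Denature, run a 4 to 12% gel and wet-transfer, keeping the top. Look for a shift towards small oligomers, which would suggest fragmentation without proving they are the seeds.

Titrate the dose for SOD1, which is normally a dimer. Include uncross-linked aliquots, plus lysate and vesicles carrying only soluble SOD1-GFP, since even soluble cargo can smear when cross-linked in vesicles.

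Sonication can also open vesicles and disperse clumps, exposing more seeds without shortening the SDS-resistant cores. The sample buffer does both to your unsonicated aliquot too, so the lanes look alike. Lipofection doesn't rule this out, because it needn't free seeds from inside vesicles.

To test that, split one prep four ways: untreated, sonicated, detergent-treated, and detergent-treated then sonicated. Try 0.1% Triton X-100 for 15 minutes on ice, then dilute well and match the final detergent in every sample, since it affects lipofection and viability. Lipofect a threefold dilution series of each so that you're comparing within the linear range, and include vesicles from control cells. If detergent alone gives the boost and sonication adds nothing further, release from vesicles is the likely explanation. If sonication still helps after lysis, it is probably dispersing or breaking the aggregates themselves.

In that case, spin the detergent-treated samples, with and without sonication, at about 20,000 g for 30 minutes, then blot and test seeding in both supernatant and pellet. Activity moving into the supernatant would support smaller particles. If that is too coarse, use a 10 to 50% sucrose gradient and assay the fractions, which locates the active seeds even when they're scarce.

For any further agarose blots, try 1% agarose, a longer run and a shorter exposure, with unheated samples in 0.1%, 0.5% and 2% SDS. Include a heavily sonicated cell aggregate sample to check that the gel can show a shift at all.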